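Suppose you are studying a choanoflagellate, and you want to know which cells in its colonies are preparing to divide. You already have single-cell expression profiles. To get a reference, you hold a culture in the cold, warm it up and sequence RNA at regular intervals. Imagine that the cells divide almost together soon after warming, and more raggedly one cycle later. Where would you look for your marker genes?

I would begin just before the ragged division, and keep genes that peak there and significantly exceed their level in the preceding growth phase. Good synchrony does not guarantee a normal cycle, and messages are made before the event you see. In Dictyostelium, that means comparing roughly 5–7 hours after release with 3 hours, because centering on the first division can give you growth genes instead. Those hours are thinly supported and may not transfer. For your organism, find when markers from independently clustered, untreated cells peak in the time course, and let that decide.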